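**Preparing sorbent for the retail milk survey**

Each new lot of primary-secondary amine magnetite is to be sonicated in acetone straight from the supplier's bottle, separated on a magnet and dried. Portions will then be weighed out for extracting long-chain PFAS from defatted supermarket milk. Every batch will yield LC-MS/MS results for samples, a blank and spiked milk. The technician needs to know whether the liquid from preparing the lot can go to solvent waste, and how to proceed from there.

The preparation liquid can go to waste. Discarding an organic wash loses analyte when the particles have already been loaded, because sonication in acetone, acetonitrile or methanol releases long-chain PFAS captured from milk extract. These particles have not yet met a sample, so they have no sample PFAS to lose.

1. Clean the new lot as planned, discard the liquid and dry the particles. Avoid fluoropolymer equipment throughout, since it can contaminate samples.
2. Add labelled standards to 2 g of milk, so that they correct for subsequent losses. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
3. Centrifuge, hold the supernatant at −20 °C for an hour, and filter it. This removes the fat.
4. Dilute 1 mL twentyfold with water and bring it to pH 6, where recovery is best balanced across the compounds.
5. Vortex with 20 mg of particles for 10 minutes, then separate them with the magnet. Using 30–50 mg reduces recovery for about half the compounds, and contact beyond 15 minutes also reduces recovery.
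6. Sonicate the loaded particles in 2 mL of fresh acetone for 30 seconds and keep this liquid, because it is the eluate. No base is needed, and longer sonication brings no reliable gain.
7. Remove the particles, pass the eluate through 0.22 µm nylon, evaporate it and redissolve in 200 µL of methanol. This gives a concentrated, particle-free solution for injection.
8. Review the batch controls. The blank reveals background contamination, and spiked milk should give corrected recoveries of about 80–120%. The procedure covers C8–C14 carboxylic and C6–C10 sulfonic acids, although the C6 sulfonate binds less well.

The initial cleaning calls for no extra analysis. Send that liquid to solvent waste and carry on with the survey.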